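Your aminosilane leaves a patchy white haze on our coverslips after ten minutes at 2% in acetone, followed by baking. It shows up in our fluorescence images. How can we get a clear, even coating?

The haze is most likely polymerized silane, formed by excess moisture or by baking on unrinsed reagent. Start with fresh coverslips, since it's hard to remove.

- Clean with detergent, rinse, dry and plasma treat if possible. Water should spread evenly.
- Dip for 30 to 60 seconds in freshly mixed 1 to 2% silane in dry acetone.
- Before they can dry, rinse twice in clean acetone, then in water. This step matters most.
- Blow dry and bake at 110°C for 15 minutes.

Run a coverslip without silane alongside. If that hazes too, suspect the acetone or cleaning. If only the coated ones do, replace the silane, especially if it's cloudy, and let the new bottle reach room temperature before opening.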